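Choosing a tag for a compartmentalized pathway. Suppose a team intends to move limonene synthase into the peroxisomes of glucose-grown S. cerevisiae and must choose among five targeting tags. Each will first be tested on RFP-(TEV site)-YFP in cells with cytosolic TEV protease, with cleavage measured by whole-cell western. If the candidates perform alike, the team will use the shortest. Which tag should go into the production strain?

A tie on the western would not justify taking the shortest tag. Fast and slow tags can appear equally cleaved even though imaging clearly separates them, so that rule could leave much of the synthase in the cytosol. The basis for the apparent tie is narrow, amounting to one reporter on a blot that was never quantified, and its mechanism is unsettled. The following procedure does not depend on the mechanism.

First, add a known fast and a known slow tag to the candidates. Express each reporter without protease and with protease driven by pREV1, pRPL18B and pTDH3, which give relative levels of about 1, 12 and 140.

Second, take confocal images with identical settings and divide peroxisomal by cytosolic RFP brightness. RFP cut from its tag before import is stranded, whereas imported RFP stays inside even after cleavage. At high protease, fast and slow tags can differ by about an order of magnitude. Rank on this ratio, because converting it to percent imported requires assuming a peroxisomal volume.

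Third, confirm the leaders without protease. Attach each tag to VioE-YFP, supply cytosolic VioA and VioB, and measure prodeoxyviolacein by HPLC relative to a matched, import-deficient pex5Δ strain. VioE's substrate seems to enter peroxisomes poorly, so better import lowers the pigment. This reveals leftover enzyme activity even when the cytosol looks clear.

Use the moderate pRPL18B promoter for VioE. At that level, expect a slow tag to remove about two-thirds of the pigment and a fast one nearly all. Under strong pTDH3 expression, even a fast tag removes only about half, and a slow one may show no effect.

Finally, if blots are wanted for further screening, split control cultures at zero, intermediate and high protease between imaging and a rapidly quenched, quantitative western. Accept it only if the uncleaved fraction tracks peroxisomal RFP.

Build the production strain with the tag that combines a high RFP ratio with the least pigment, and check the synthase's own localization at its intended expression level.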